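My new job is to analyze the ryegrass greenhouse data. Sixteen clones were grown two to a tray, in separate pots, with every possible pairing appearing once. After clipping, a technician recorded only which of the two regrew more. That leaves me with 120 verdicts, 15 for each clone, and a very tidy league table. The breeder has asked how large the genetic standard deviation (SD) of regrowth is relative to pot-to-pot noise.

Most people would fit paired-comparison scores, run a precision-weighted mixed model and quote its SD. I expect that to run low. Gaps are learned from surprise wins, and a tidy table has few. Clones at either end acquire vast variances, lose their weight and leave the middle to define the spread.

I'll fit a probit Thurstonian model, with each pot's residual variance one and one clone at zero. The inverse observed information gives covariances for the scores m. Minimizing Σ[log(qi + qj) − log Var(mi − mj)]² over pairs gives quasi-variances q. Before running REML with random clones and weights 1/q, I'll look for ballooning q and for undefeated or winless clones, which lack finite scores. Discarding those would only cut the tails again.

For rankings of three, about 30 appearances each generally do below an SD ratio of two, and over 100 may be necessary above it. Pairs could differ, but 15 looks thin. I'll simulate these trays at my estimate and higher, then refit and count failures. Unless the true SDs come back reliably, I'll supply only the order until more trays are grown.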